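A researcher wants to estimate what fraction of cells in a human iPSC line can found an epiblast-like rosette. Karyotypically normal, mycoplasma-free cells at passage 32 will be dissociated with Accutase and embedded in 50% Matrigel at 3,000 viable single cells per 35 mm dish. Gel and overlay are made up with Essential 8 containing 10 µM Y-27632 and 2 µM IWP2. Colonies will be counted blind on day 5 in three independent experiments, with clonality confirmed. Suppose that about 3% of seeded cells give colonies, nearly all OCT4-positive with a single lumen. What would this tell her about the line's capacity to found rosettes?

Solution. Three per cent of 3,000 cells is about 90 colonies per dish, enough for a reasonably precise count. To be counted, however, a cell must survive dissociation, keep dividing in isolation, and then organise its descendants around a lumen. The observed frequency is the product of those steps, and the question is which one removes the other 97%.

Aggregation would inflate the estimate, but clonality is confirmed. An abnormal or infected culture could distort it, but the karyotype and mycoplasma results argue against that. IWP2 might be suspected of suppressing founders, yet primed human pluripotent cells self-renew without secreted Wnt, and blocking it tends to reduce differentiation. The OCT4 staining agrees. Failure of polarisation is also a poor explanation, because it should leave many solid or disorganised colonies, whereas nearly every colony has one lumen.

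That leaves survival and early growth. Y-27632 reduces the contraction-driven death that follows dissociation, but does not make cloning efficient. These cells are very sparse, receive little support from neighbours, and sit in Essential 8, a lean medium without albumin in which isolated cells are particularly vulnerable, although findings on whether adding albumin improves their survival vary from lab to lab. Viability at seeding says little about survival over the next two days. A line in which every cell could build a rosette might therefore give 3%, as might a line with a rare founder population. Blind counting and three repeats cannot separate those cases, because each repeat imposes the same stress.

The result thus shows that at least about 3% of cells can found a rosette, and that nearly all clones which grow under these conditions do so. It is probably mainly a cloning efficiency, and the true capacity may be far higher, although the lost cells remain untested. She should report it as a lower bound specific to this protocol. Before claiming that founders are rare, she should embed the same suspension at the same density with an albumin-containing cloning supplement, since a marked rise in rosettes would show that the medium had set the limit.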